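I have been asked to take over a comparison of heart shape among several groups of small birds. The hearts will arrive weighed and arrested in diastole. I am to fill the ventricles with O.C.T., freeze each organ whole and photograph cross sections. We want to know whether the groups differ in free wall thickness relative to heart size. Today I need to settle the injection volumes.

My instinct is to restore end-diastolic volume, but that would be about three times too much. Even one stroke volume can tear the right ventricle during freezing, probably because the watery medium expands while the wall loses its stretch. A heart that looks fine on my bench could still be ruined.

I only need the cavities outlined, so each ventricle gets half a predicted stroke volume. In millilitres, that is 0.5 × 0.175 × M^1.05, with M the heart mass in grams. For a 5 g heart I will inject 0.47 mL per side and draw back any excess before freezing.

The fraction is a working rule with thin support, so I will section a few spares first. Splits or escaped medium mean I should lower it. Collapsed cavities mean I should look for leaks before adding more. Then every group gets the same fraction.

I will cut square to the long axis, exclude torn hearts and report thickness as a standardized comparison, since it may differ from thickness in life.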